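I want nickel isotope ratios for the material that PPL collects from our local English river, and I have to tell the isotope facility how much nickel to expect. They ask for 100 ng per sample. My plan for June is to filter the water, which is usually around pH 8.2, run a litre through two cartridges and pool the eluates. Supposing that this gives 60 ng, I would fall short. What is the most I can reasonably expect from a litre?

The nickel yield from temperate river water on PPL roughly doubles when the water is loaded at pH 2 instead of about 8. My supposed 60 ng belongs to untreated water, so with acid I could expect around 120 ng. Better retention of the organic ligands probably contributes. That would meet the facility's requirement, though with little to spare.

I'll filter at 0.7 µm, take the filtrate to pH 2 with trace-metal-grade HCl, put 500 mL through each 200 mg cartridge and elute each with about 1 mL of methanol. Before promising a mass, I need replicates of one water at both pH values, each corrected with its own blank, to confirm the gain for nickel here.

This also determines what my ratios describe. Recovery is partial, and extra nickel is no proof that the original complexes came through, so I can't assign the ratios to native complexes or to total dissolved nickel. I'll budget provisionally for 120 ng, acidify, and submit the samples as nickel extractable by PPL at pH 2.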